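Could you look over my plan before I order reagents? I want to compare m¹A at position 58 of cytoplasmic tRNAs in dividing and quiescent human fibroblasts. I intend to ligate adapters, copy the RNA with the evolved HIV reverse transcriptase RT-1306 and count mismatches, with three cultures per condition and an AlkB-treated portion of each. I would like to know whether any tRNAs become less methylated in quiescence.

Your enzyme suits this job. I would suggest a different one for mapping m³C, where ProtoScript II is the default: on synthetic RNA carrying that base, it stops less than HIV-1 reverse transcriptase, and the evolved variant offers no mutation advantage. Your target, however, is m¹A, and RT-1306 is already shown to read through it and leave mutations. A ranking on methylated cytidine gives you no reason to switch.

Split each culture's RNA into AlkB-treated and untreated portions, and copy both under the established RT-1306 conditions for m¹A. Process dividing and quiescent samples together so that batch differences don't masquerade as biology.

At position 58, divide non-A calls by total coverage. Check background at unmodified adenosines, and retain well-covered sites whose mismatches agree across replicates and decline after demethylation. Then compare untreated rates between conditions, taking each culture as one replicate. Describe the differences as relative changes, since absolute methylated fractions would need calibration standards.

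Go ahead with RT-1306 as you planned.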